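An excess of T-to-G changes among low-frequency variants is a warning in tumour mitochondrial sequencing. It marks artifacts, of unknown origin, that inflate mutation counts. Reading the DNA more deeply doesn't remove them, and two programs examining the same reads can agree on the same mistakes.

Wildlife surveyors face a similar difficulty when stale droppings or calls from beyond a boundary make an empty plot seem occupied. Over repeated visits, these slips exaggerate arrivals and departures. Surveyors correct for them by anchoring their estimates to unambiguous records, such as confident sightings.

In each case, abundant ordinary material supplies a steady trickle of false events. We ask users to keep this in mind with requests like the following.

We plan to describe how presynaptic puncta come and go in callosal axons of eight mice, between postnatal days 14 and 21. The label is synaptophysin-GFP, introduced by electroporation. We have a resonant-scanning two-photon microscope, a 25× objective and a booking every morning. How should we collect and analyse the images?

Any comparison of separate snapshots has to infer identity, and wrong inferences end up in the event count. Surviving puncta are your ordinary material. One that changes position resembles the call assigned to the wrong plot, except that it generates both a departure and an arrival. Sharper images or a second matching program won't reveal what happened overnight, much as extra reads won't cure the sequencing artifact.

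In these axons, puncta move, split and merge within minutes, and roughly a tenth of even the large ones move in five minutes. Daily matching therefore overestimates turnover despite size filtering, probably most in your youngest animals.

Use the morning stacks for net density change. Relocate each volume by its vessel shadows, keep counting settings fixed, and exclude sessions with bone regrowth or shifted punctum brightness. Follow individual puncta only where you can watch them, in movies of up to 30 minutes with one stack every 30 seconds.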